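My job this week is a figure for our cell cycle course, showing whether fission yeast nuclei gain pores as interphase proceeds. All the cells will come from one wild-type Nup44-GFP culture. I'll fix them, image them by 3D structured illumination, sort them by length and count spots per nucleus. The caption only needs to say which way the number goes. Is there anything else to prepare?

Marker choice would worry me if I were comparing strains with different tagged nucleoporins, since those give reproducibly different counts and can mimic a biological change. Here, though, short and long cells carry the same tag, and I only want the direction of the trend. The interphase rise in wild-type cells shows up with several markers, so one is sufficient and there's nothing to cross-calibrate.

I'll use the Nup44-GFP culture as planned, keep the detection settings constant and plot pores per nucleus against cell length.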